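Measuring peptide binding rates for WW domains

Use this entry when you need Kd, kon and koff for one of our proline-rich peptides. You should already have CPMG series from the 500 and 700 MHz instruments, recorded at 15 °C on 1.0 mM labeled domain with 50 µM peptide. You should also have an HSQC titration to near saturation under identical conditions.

1. List peaks that stay weak at the titration's end, allowing for free-bound broadening. They suggest exchange inside the complex, which raises the bound R2.

2. Extract Kd from titration lineshapes. An equal-R2 dispersion fit misreads extra bound relaxation as lower occupancy, and can inflate Kd around tenfold with |Δω| still correct.

3. Fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total domain and peptide and S = P + L + Kd. This stops the population from compensating for relaxation.

4. Fit both fields using the Bloch-McConnell equations, with a common kex and one |Δω| per residue. Float free and bound R2 separately per residue and field, so that hidden exchange has somewhere to go.

5. Compute koff = (1 − pB)kex and kon = koff/Kd. Refit across Kd and concentration errors, because the bound R2 can absorb those too.

6. Run the equal-R2 fit, compare its Kd with the titration, and record both off-rates, because the bias is not established for every domain. The constrained fit should be no worse, with large bound R2 values at your listed residues.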